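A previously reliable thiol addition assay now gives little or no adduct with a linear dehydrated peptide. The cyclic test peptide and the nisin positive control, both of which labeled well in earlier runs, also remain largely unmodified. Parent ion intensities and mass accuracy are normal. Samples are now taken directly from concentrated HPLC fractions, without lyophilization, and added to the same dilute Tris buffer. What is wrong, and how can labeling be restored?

Residual acid from the HPLC fractions, presumably TFA, is most likely overwhelming the dilute Tris. Addition requires thiolate, so it stalls at low pH while the peptides still ionize normally. Spot a microliter of the complete reaction on narrow-range pH paper, where it should read about 8 to 8.5.

To restore labeling, lyophilize the fractions again and redissolve them in 100 mM Tris at pH 8.5. To skip drying, use 100 to 200 mM final buffer and confirm the pH after adding everything, especially TCEP hydrochloride if used. Avoid going much above pH 9, which encourages side reactions. The failed reactions can probably be rescued with buffer and fresh thiol.

Acid carryover explains the nisin failure only if it also came from HPLC fractions or an acidic stock. If it did not, or the pH is correct, suspect oxidized thiol and use a fresh bottle with newly made buffer. Running dried nisin with old and new thiol at verified pH will settle that in one experiment.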